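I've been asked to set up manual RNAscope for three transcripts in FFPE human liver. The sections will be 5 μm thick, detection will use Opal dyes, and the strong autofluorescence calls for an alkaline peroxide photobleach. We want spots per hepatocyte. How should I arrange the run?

My instinct is to finish the destructive chemistry before building anything delicate. But that assumes fragility, and the feature being detected often outlasts rough handling. Bacteria in ethanol-preserved milk can, for unknown reasons, keep enough DNA for sequencing through a digestion that removes host DNA.

Here I'd be sheltering the amplification trees. In kidney tumor they tolerate bleach, whereas bleaching before hybridization weakens staining, probably by degrading RNA. I suspect I'd undercount in liver too.

So I'll hybridize, apply AMP1–3, and bleach before any HRP or fluorophore: fresh 4.5% peroxide and 24 mM NaOH in PBS, 30 minutes on a lightbox, then thorough water and buffer rinses. I'll pilot adjacent sections with and without bleach. Background should fall, positive PPIB counts should hold, and negative dapB should stay blank.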